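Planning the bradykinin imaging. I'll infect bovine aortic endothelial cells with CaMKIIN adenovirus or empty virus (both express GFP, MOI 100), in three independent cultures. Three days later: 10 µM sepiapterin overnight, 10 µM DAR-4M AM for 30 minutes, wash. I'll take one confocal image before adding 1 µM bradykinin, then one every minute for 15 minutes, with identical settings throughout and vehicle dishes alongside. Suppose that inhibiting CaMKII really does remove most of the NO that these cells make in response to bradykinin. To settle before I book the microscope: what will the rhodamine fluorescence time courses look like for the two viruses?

DAR-4M AM is trapped in cells once esterases cleave it, and reacts with oxidation products of NO to form a bright, stable triazole. The reaction is irreversible, so fluorescence records accumulated NO, and the slope reflects the production rate.

Could CaMKIIN cells simply load less dye and look like poor NO producers? That would need a large, peptide-specific change in uptake or esterase activity. Both groups get the same viral dose, GFP and loading, and there is no good reason for CaMKIIN to cause one. Dividing each cell's signal by its own pre-bradykinin image also largely cancels ordinary loading differences.

Plotted as F/F0, both curves will start at 1. Empty-virus cells should brighten within the first few minutes, then climb more slowly towards a plateau as NO output subsides. CaMKIIN cells should show a much shallower rise, staying close to their vehicle dishes, which should be flat or drift slightly. I'll compare vehicle-subtracted early slopes and 15-minute values, with the three cultures as replicates. I can book the microscope.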